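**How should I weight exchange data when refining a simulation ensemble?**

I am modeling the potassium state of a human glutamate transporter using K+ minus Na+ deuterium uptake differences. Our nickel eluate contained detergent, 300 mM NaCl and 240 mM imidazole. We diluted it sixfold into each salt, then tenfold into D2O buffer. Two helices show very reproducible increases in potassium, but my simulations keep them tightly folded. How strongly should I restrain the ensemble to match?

Your protein went from nickel eluate to labeling by dilution alone, so it still had imidazole around it, which your simulations presumably lack. Settle that before choosing weights.

Subtraction removes an additive's effect only when both states respond equally. In the serotonin transporter, imidazole can raise exchange in K+, including in TM10 and the TM12/C-terminal helix, without appreciably changing it in Na+. Such a bias is reproducible, so weighting by precision could force your model to fit it. The evidence comes from one detergent-solubilized protein and supplies no mechanism or correction factor. Check yours as follows.

1. Work out the carryover. Sixfold dilution leaves 40 mM imidazole and 50 mM sodium during equilibration. Labeling leaves 4 mM and 5 mM, respectively. Your potassium sample was therefore not sodium-free either.
2. Move the protein into each target buffer by dialysis or size exclusion. Hold detergent and lipids steady, and verify that it still binds ligand.
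3. Label independent replicates in Na+ and K+, each with and without imidazole. For add-back, use 40 mM during equilibration and 4 mM during labeling, with pH matched. A sodium-only control could miss the whole effect.
4. Compute ΔD = D(K+) − D(Na+) for each peptide and time, where D is uptake. Then compute bias = ΔD(with imidazole) − ΔD(without). Its standard error is √Σ(s²/n) across the four conditions, with s the standard deviation of n replicates.
5. Compare the differences with your own error, looking for agreement at successive times. Two-state thresholds near 0.3 to 0.5 deuterons indicate sensitivity only roughly.
6. Refine against the imidazole-free ΔD, weighted by its uncertainty and that of your exchange model. Revisit every peptide, since carryover can also conceal protection.

If the increases vanish on removal and reappear on add-back, they depend on imidazole and should not restrain your model. If they persist, investigate the simulations. Until then, their cause is unresolved.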